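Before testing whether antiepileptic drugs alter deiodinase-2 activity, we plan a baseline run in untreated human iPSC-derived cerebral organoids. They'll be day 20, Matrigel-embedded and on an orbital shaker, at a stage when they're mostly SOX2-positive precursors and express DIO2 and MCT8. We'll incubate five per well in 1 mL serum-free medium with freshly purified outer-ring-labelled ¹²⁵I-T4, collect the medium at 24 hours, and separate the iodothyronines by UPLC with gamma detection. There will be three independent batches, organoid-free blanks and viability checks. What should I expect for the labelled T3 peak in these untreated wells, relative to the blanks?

For labelled T3 to appear in the medium, T4 has to enter the cells, lose an outer-ring iodine, and leave again as T3 before anything else happens to it. Entry seems reasonably secure with MCT8, shaking and a 24-hour incubation, even if Matrigel and any albumin in the supplement slow it. The label position is workable too. Deiodinase-2 removes either of two equivalent outer-ring iodines, so singly labelled T4 yields radioactive T3 about half the time and radioactive iodide otherwise. That reduces the signal without abolishing it, while fresh purification and blanks cover contaminating T3 and spontaneous breakdown.

Survival of the product is the weak step. Day-20 organoids resemble very early fetal neural tissue, which typically limits thyroid hormone exposure through high deiodinase-3 activity. DIO2 expression tells you nothing about that competing enzyme. Deiodinase-3 removes an inner-ring iodine, converting T4 to reverse T3 and newly made T3 to 3,3′-T2, so it both drains the substrate and destroys the product you want to count. Deiodinase-2, meanwhile, is generally a low-abundance enzyme whose inactivation is accelerated by T4. A full day gives any exported T3 ample opportunity to be metabolized further.

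My forecast is a T3 peak at or barely above the blanks, with T4 lost mainly to reverse T3 and some 3,3′-T2, both of which retain the outer-ring label. I think this is more likely than a clear T3 peak by a good margin, though deiodinase-3 activity in your line is unmeasured. Healthy organoids with functioning deiodinase-2 could give exactly this result, leaving you no room to detect inhibition by a drug.

Go ahead with the baseline, making sure with standards that the gradient resolves reverse T3 and 3,3′-T2 from T3. Also freeze the organoids at collection, so that if T3 is flat you can assay deiodinase-2 in homogenates, using excess unlabelled T3 to saturate deiodinase-3.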